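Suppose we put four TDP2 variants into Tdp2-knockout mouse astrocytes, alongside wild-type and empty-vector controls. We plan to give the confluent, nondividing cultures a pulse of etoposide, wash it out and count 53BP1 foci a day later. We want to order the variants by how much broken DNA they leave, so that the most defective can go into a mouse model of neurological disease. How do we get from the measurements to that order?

Start with what produces a count. A double-strand break triggers changes in nearby chromatin, and 53BP1 accumulates there until a spot is visible. The count therefore depends on both the number of breaks and the fraction visibly marked. Ranking by foci assumes that this fraction is similar in all lines.

A neutral comet tail forms when broken DNA migrates out of a lysed cell in an electric field, so it needs no such assumption.

The two readouts can give opposite orders. In quiescent human RPE-1 cells recovering from camptothecin, TDP1 H263A looks mildly impaired by foci while H493R is blocked, yet comets at double the dose put H263A last. The breaks left in H263A might be poorly signalled, or the higher dose might change the order.

Your astrocytes need not behave that way, but a low count cannot tell you whether they do. The procedure follows from this.

1. Include all six lines, above all those that lose their foci, since that is where a defect would be overlooked.
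2. Use one culture format and one etoposide exposure, chosen to give countable foci. Any disagreement then cannot come from unequal treatment.
3. Sample for foci and comets before treatment, at washout and 24 hours later, giving baseline, initial damage and residual damage.
4. Embed the comet samples in agarose, lyse them, and run them in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3, for one hour at 0.5 V/cm.
5. Compare tail moments with the same line's untreated value.
6. Check disagreements by premature chromosome condensation. Fuse five recovered cells per mitotic HeLa cell in 50% polyethylene glycol, incubate with demecolcine for one hour at 37 °C, and count fragments in Giemsa-stained spreads.

If the orders match, continue with foci for these cultures. If tails outlast foci, choose the variant for the mouse by its physical breaks.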